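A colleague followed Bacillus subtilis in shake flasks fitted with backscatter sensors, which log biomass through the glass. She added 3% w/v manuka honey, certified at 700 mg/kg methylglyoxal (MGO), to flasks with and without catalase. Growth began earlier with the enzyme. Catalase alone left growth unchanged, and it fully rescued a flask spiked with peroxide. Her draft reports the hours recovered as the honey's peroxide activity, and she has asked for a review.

The honey carries 700 mg/kg MGO, yet no flask tested MGO without the honey. Catalase can shorten the lag caused by MGO itself, whichever instrument records it, so her figure may overstate peroxide activity. Her controls show only that the enzyme works and does not disturb growth.

She should repeat the run with added flasks of 3% artificial honey made with 700 mg/kg MGO, with and without catalase, and a sugar-only control. Logging should last 24 hours, since dilute manuka mainly delays growth and final biomass says little.

Each delay, D, is the time to 10% of the untreated maximum blank-corrected backscatter, minus that time in broth with the same catalase treatment. Flasks that never cross are excluded. She can then compare P = D(honey) − D(honey + catalase) with R = D(MGO) − D(MGO + catalase).

If R is negligible, her subtraction stands. Otherwise, the peroxide share is roughly (P − R)/D(honey) to P/D(honey), and is undemonstrated unless P exceeds R beyond replicate error. This range is unvalidated, so she should also assay peroxide directly.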